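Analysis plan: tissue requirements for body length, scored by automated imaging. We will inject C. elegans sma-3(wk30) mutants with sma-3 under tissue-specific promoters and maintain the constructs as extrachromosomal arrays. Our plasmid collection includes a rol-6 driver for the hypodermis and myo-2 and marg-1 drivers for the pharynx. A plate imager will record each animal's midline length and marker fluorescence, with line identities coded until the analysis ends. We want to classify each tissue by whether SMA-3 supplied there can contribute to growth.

The hypodermis will not be classified as negative from rol-6 lines alone. In this mutant, rol-6p::sma-3 on an array can leave animals short and yet improve rescue when pharyngeal constructs accompany it. More precise imaging cannot correct that false negative.

1. The primary hypodermal construct will be elt-3p::gfp::sma-3 (pCS223). Rescue constructs will be injected at 5–50 ng/μL, and native-promoter sma-3 will define the attainable length.

2. Because laboratories get different results with these drivers, we will also place one cassette behind the rol-6, elt-3 and native promoters, matching dose and marker. The existing elt-3 and rol-6 plasmids differ in cassette as well as promoter.

3. Several healthy lines per construct will be grown at 20°C and imaged 96 and 120 hours after egg laying. The later session allows for slow mutant development and supplies the main comparison.

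4. For each line, we will divide the mean length of marker-positive animals by that of their marker-negative siblings. We expect a ratio near 1.2 for elt-3, possibly higher, and will count this as partial rescue.

5. If rol-6 fails alone, we will co-inject it with myo-2p::sma-3 and marg-1p::sma-3 and compare those lines with lines carrying only the pharyngeal pair. We will not raise the dose of rol-6 alone, since that does not help.

6. We will report which drivers work without assigning a cause. These measurements cannot distinguish expression that cycles with the molts from expression that is too low throughout.

If the native construct fails, we will repair the cassette or array before classifying anything. If rol-6 rescues in several healthy lines, we will keep it, and if elt-3 rescues where rol-6 does not, we will use elt-3. If neither works alone, we will complete the combination test before making the hypodermal call.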